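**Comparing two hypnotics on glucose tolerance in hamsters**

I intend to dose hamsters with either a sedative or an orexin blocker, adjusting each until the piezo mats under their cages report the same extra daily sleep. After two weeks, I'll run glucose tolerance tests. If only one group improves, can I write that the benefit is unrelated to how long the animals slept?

**Best answer:** Mats alone can't support that sentence. They estimate sleep from motion and breathing, and in amyloid-model mice they overcount it more with high-dose doxepin than with lemborexant. Your hamsters may or may not show a similar imbalance, so check.

Record EEG/EMG alongside the mats in a subset, under vehicle and both drugs, at your doses and dosing time. Claim equal duration only if the confidence interval rules out an EEG sleep difference that is sizable beside the gain. Failing that, report "piezo-estimated sleep" and say that longer sleep could explain the benefit.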